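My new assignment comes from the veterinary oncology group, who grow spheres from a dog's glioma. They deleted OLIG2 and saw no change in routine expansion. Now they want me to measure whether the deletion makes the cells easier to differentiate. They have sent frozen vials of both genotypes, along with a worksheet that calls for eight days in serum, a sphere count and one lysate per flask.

Day eight could find both genotypes flat and tell me little. In some human H3K27M lines, controls rebuild floating spheres only after weeks of cell death, while knockouts fail to. I will therefore hold my flasks in serum for five weeks or longer, put floaters back when feeding, and count the returning spheres. Floating and attached cells get separate lysates, because attached controls might shut off OLIG2 themselves. I cannot assume dog cells behave this way, so I will first check that control flasks regrow spheres at all.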